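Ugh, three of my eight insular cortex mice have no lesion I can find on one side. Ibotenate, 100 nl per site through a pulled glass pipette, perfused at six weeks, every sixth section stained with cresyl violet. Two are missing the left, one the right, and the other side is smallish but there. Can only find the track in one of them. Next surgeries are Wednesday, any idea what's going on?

Most likely the pipette is clogging or underdelivering, given the small lesions opposite. Missing tracks mean little with glass at six weeks.

1. For delivery, spin down the ibotenate, use a 20 to 30 µm tip and watch the meniscus fall at every site. Inject over two minutes, wait five, and replace blocked pipettes.
2. Healed lesions are easily missed in one section in six, and cresyl violet stains glia, which can mask neuronal loss at low power. How much it hides varies, so check both sides by staining the intervening sections for NeuN and GFAP before Wednesday. A scar without neuronal loss suggests underdosing.
3. Damage in claustrum or piriform cortex indicates misplacement, so check left-right skull levelling.
4. Weak toxin could contribute, so use fresh, fully dissolved ibotenate, typically 10 mg/ml at pH 7.4.

Try dye in a spare mouse first. If delivery and placement are good and NeuN confirms small lesions, pilot 150 nl and perfuse at one week.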